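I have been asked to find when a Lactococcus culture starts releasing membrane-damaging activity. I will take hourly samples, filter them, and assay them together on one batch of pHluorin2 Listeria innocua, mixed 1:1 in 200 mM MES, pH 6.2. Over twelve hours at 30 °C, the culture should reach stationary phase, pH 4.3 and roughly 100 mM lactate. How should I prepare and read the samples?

Variation between sensor preparations would be the obvious worry, but I am using a single batch. The liquid around my target, however, changes throughout the series, and all of it goes into the well. When other constituents interfere with detection, a change in them can pass for a change in the target. Seawater analysts see this when they combine extracts: negatively charged surfactants conceal positively charged ones from a dye, probably by pairing with them.

My extra constituents are acid and lactate, which build up just when I expect activity. Supernatant like my late samples can dim pHluorin2 and remove both excitation peaks, even in 200 mM MES. The reason is unknown, and I can't assume simple concealment, because the 400/480 ratio can then err either way. I could miss the onset, or mistake acidification for it.

So I will adjust each sample to pH 6.2, using NaOH for the acidic ones, before the 30-minute incubation. Sterile medium and 10 µg/mL nisin will define intact and permeabilized cells. I will excite at 400, 440 and 480 nm and collect at 520 nm. A point goes on my time course only if its 440 reading is below the average of its neighbours, even when its ratio looks normal. Any other well gets a pH check and a repeat.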